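Can an analysis discover something that you have already told it is impossible? Think of the researchers who map where people misremember dots in a picture. Recollections slide toward favoured regions, but if the model is permitted only a few, it can fuse neighbouring ones and put them in the wrong places. It has no way of reporting that there were more. A decision made beforehand comes back looking like a finding, which brings me to your proposal.

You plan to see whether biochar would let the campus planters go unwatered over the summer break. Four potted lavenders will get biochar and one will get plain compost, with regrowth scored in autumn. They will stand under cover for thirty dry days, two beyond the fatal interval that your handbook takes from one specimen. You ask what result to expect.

Your design also forbids an answer in advance, namely that lavender can last the month unaided. As the missing regions displace the fitted ones, any overlooked hardiness will displace your estimate for biochar. In your case we even know the direction, since true survival can't be below zero: the benefit can only be exaggerated by that assumption.

You may well see a few green plants beside a dead control, even if biochar is useless. With even odds for every plant, a dead control and at least two treated survivors turn up together about a third of the time. Please don't call that protection.

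I can't predict your actual baseline, but a fatal interval drawn from one specimen can leave half alive when slightly extended. Assume that some controls will recover. Randomise about 26 plants to each compost, enough to tell 90% survival from 50%, and dry them together.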